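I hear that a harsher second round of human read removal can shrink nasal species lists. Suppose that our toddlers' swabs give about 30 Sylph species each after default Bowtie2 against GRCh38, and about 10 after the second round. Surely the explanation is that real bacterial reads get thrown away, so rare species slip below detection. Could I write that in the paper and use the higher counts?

Not yet. Unpaired `--very-sensitive-local` refiltering does reduce such nasal counts to around a third, but your explanation is unproven. The pass might instead be removing false species calls caused by leftover human reads.

First try mapping the discarded reads against T2T-CHM13 and a few of the missing species' genomes. Favour the higher counts only if those reads match the bacteria better and are scattered throughout their genomes. For now, write that the count depends on the filter, specify both procedures, and compare toddlers only within the same one.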